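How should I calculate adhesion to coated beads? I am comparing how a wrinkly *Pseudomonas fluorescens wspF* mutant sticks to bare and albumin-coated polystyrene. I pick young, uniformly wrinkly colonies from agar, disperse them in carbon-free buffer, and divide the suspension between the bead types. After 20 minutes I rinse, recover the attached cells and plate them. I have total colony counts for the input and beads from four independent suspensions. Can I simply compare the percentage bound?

Yes, you can. Totals become misleading with this mutant when it has had generations of growth, such as a shaken overnight followed by a day with beads. Smooth variants that avoid the expense of excess matrix can then multiply into a sizeable minority. Your cells go straight from wrinkly colonies into carbon-free buffer for 20 minutes, so they have neither the food nor the time for that change.

Use the standard calculation:

1. Find colony-forming units (CFU) on each bead by multiplying the colony count by the dilution factor and by the ratio of recovery volume to plated volume.
2. Find input CFU by multiplying the suspension's CFU per mL by the volume offered to that bead.
3. Calculate percentage bound as 100 × bead CFU / input CFU.
4. Take the coated-to-bare ratio within each suspension, and summarize the four log ratios with a mean and confidence interval.

As with any sticky strain, keep rinsing and dispersal consistent, since a clump produces only one colony. Your existing counts are enough for this comparison.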